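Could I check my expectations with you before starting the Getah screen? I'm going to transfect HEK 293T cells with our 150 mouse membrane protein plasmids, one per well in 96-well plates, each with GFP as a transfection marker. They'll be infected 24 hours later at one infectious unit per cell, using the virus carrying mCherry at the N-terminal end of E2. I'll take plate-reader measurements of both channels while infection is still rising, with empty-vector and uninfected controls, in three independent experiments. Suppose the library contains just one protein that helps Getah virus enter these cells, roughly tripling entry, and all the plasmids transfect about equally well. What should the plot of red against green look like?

I'd expect one tight cloud and a single point above it. With similar transfection, all the transfected wells should have roughly the same green signal. The 149 inactive plasmids should give about as much red as empty vector, the entry factor should give clearly more, and uninfected controls should sit at background red.

The thing I'd pause over is having mCherry on E2, since that is the protein that contacts receptors. Could the tag hide your hit or invent another? It would have to block that particular binding site, or create a new interaction with one of your library proteins. But alphaviruses can tolerate fluorescent proteins at the E2 N terminus, and nothing here suggests such a specific effect. The likelier cost is a modest general loss of fitness. Every infected well shares that, and dosing by infectious units largely allows for it, so it wouldn't lift one well above the rest.

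As for the size of the gap, it may well be less than threefold. Untransfected cells dilute the effect, and at one infectious unit per cell, some of the extra entry will be into cells that are already infected. Reading while infection is still rising helps preserve the difference.

So the simple expectation holds, and I'd go ahead. Look for the same plasmid giving high red at ordinary green in all three experiments.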